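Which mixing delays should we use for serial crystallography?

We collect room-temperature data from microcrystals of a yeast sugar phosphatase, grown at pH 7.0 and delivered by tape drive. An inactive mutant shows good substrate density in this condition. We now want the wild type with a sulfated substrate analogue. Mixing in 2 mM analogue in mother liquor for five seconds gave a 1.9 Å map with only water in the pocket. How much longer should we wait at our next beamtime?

Measure inhibition against pH before booking longer delays, then present the analogue at the most inhibitory pH your crystals tolerate. A charged mimic can lose about a hundredfold in potency over 2.5 pH units, and waiting cannot fix an unfavorable equilibrium. Your mutant only shows that the substrate binds at pH 7.0. Sulfate esters stay ionized where phosphates can accept protons, so the analogue may need nearby carboxylates to be protonated instead.

1. Determine IC50 at fixed substrate concentration, from pH 7.0 to well past the activity optimum. Measure Km at each pH too.

2. If inhibition is competitive, calculate Ki = IC50/(1 + [S]/Km), where [S] is the substrate concentration. Estimate occupancy as [L]/([L] + Ki), using the ligand concentration after mixing. This is optimistic because competing ions and lattice contacts can weaken binding.

3. Keep your growth condition, but exchange the slurry into fresh, concentrated buffer at the chosen pH. Try several hundred millimolar, and check the pH of a mock mixture containing ligand and leftover mother liquor.

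4. Bring the analogue near its solubility limit. Since you want a static complex, start with a batch soak of 10–25 minutes.

5. Maintain that pH, buffer and ligand concentration in every delivery liquid, and in the cryoprotectant if you freeze test crystals. If diffraction deteriorates, shorten the exposure or shift pH in stages.

6. Look for the entire analogue in an omit map, and orient it by a distinctive ring substituent. An isolated tetrahedral peak suggests free phosphate or sulfate. If the pocket stays empty, reconsider pH first.

The evidence behind this advice is narrow, and removing competing salts may contribute to the benefit, so let your own curves decide. If they show tight binding under your growth conditions, you need no shift.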